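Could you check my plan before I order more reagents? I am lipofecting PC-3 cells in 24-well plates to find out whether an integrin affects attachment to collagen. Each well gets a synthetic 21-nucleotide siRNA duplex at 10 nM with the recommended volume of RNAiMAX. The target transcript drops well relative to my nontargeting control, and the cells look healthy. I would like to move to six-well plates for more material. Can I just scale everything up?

Yes, scale it in the usual way. The time to question a standard dose in PC-3 is when you are delivering plasmid. Excess DNA can lower the share of expressing cells, probably by provoking sensors such as cGAS and IFI16, and it then pays to try far less DNA with unchanged lipid and no carrier. Your cargo is a short RNA duplex, so there is no transfected DNA to cause that problem.

1. Multiply cell number, medium volume, siRNA amount and lipid volume by about five, matching the increase in growth area. This keeps the siRNA at 10 nM.
2. Include nontargeting and lipid-only wells at the same scale.
3. Confirm loss of the protein at 48 to 72 hours, since it can lag behind loss of the transcript.
4. Plate equal numbers of viable cells on collagen and compare attachment across independent transfections.
5. Confirm any difference with a second siRNA against the same integrin, as you normally would to guard against off-target effects.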